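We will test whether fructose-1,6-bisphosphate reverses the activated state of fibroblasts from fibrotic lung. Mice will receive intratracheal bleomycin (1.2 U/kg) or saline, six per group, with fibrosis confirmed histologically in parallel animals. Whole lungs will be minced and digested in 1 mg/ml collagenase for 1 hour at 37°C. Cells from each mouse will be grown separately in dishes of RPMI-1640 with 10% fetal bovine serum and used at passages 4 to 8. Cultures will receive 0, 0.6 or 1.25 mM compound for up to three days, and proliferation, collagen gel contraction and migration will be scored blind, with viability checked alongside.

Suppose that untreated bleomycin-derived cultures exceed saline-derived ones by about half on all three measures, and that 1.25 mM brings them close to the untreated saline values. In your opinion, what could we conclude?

I follow the cells first. Digestion and passaging select adherent, dividing fibroblasts, and stiff plastic with serum activates even healthy ones. That could have erased the bleomycin difference, but both groups took the same route and a 50% excess survived. There is therefore a disease-associated phenotype to treat, although the saline benchmark represents cultured cells rather than resting lung fibroblasts.

Next I follow the compound. It is highly charged, enters cells poorly, and may be hydrolysed or bind metal ions in the medium. That leaves its mechanism open without undoing the observed effect.

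Finally, I follow the cells into the scores. Dead or fewer cells would contract and migrate less. Producing a one-third fall through killing should show in the viability checks, while equal seeding and short assays would limit the contribution of slower division.

Provided viability holds, I would conclude that 1.25 mM fructose-1,6-bisphosphate reduces the excess proliferation, contraction and migration of fibroblasts from fibrotic lung to near control levels, which supports functional reversal in culture. The treated saline cultures will show how selective this is. Claiming lasting reversion would need washout and markers such as α-smooth muscle actin, and benefit in the lung remains untested.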